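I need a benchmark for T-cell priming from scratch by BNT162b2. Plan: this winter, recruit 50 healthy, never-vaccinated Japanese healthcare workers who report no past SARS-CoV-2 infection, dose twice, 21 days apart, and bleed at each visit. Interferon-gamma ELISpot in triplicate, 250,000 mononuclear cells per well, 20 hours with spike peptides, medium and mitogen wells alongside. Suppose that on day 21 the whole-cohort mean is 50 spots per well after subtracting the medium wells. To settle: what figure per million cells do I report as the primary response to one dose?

The obvious figure is 50 × 4 = 200 spot-forming cells per million. The day 21 bleed, taken before the second injection, does reflect one dose.

Calling it a primary response, though, requires nearly everyone to be new to spike, and my only evidence is their recollection. That might have sufficed in Japan in early 2021, when infection was rare. After years of Omicron circulation, much of the population has been infected, often mildly or unknowingly. Among unvaccinated healthcare workers this winter, a large share of my volunteers, quite possibly most, will already have memory T cells.

For them, dose one is a booster, which pushes the mean up. As a rough illustration, half responding at 80 per million and half at 320 would average 200, two and a half times the primary response. Subtracting medium wells does not remove spike-specific memory, and subtracting day 0 counts does not remove its expansion after vaccination.

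I need to screen before dosing for anti-spike and anti-nucleocapsid antibodies, and add baseline ELISpots with spike, nucleocapsid and membrane peptides, since antibodies wane. Finding 50 people without evidence of infection will mean screening many more, so banked cells from the early rollout may be more practical.

I can report 200 per million only as the one-dose mean in a cohort of unverified infection history. The priming benchmark must come from baseline-negative participants and will probably be lower.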